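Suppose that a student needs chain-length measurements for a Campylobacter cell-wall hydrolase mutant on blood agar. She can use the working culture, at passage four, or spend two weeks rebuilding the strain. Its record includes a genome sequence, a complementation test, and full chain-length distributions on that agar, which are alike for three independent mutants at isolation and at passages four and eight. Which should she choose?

The working culture has been propagated since its construction, and propagation can allow a defect to fade. A C. jejuni amidase mutant, for example, can lose much of its chaining and slow growth within about five passages, for unknown reasons and without a detectable suppressor. A clean sequence alone would therefore not justify using an older culture.

For this to bias her measurement, however, descendants must differ from fresh isolates. The record shows that they match, in independent mutants, for her trait and medium, and beyond her passage number. Rebuilding would only supply another fresh isolate of the kind already examined. She should use the working culture, measure its chains beside the parent's, and report the result as usual.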